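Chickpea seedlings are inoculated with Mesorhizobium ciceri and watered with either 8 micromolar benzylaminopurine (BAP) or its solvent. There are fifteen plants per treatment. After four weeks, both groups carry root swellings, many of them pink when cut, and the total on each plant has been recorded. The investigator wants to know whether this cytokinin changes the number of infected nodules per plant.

Start with what produces a swelling. Rhizobia induce I infected nodules, while BAP can induce P pseudonodules containing no rhizobia. The recorded total is T = I + P.

Mature chickpea pseudonodules can develop pink centres, from an unidentified pigment. If a fraction q does so, then even with every infected nodule pink,

pink count = I + qP.

The extra term belongs to the BAP group, so it does not cancel between treatments. If q = 1 and P = I, the count doubles, enough to conceal a halving of infection. Peripheral vascular bundles cannot remove that term, because both structures can have them. We need a feature that only I possesses, which is infected cells.

1. Establish references. Grow uninoculated BAP-treated plants as negatives and inoculated solvent-treated plants as positives, with uninoculated solvent controls to reveal contamination.
2. Count every swelling and section through its centre, including the pink ones. Cut 100 micrometre vibratome sections in 3% agarose, or use a razor if its sections distinguish the references. If there are too many, sample randomly within each plant, regardless of colour.
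3. Stain with 0.05% toluidine blue at pH 4.4, setting the time on the references.
4. Score large central cells with dark purple contents as infected. Score a structure as uninfected when several sections show only smaller cells with unstained interiors. Ignore stained walls, and list decayed structures as unscorable.
5. If k of n scored structures are infected, estimate I = T × k/n for that plant. Compare these values between treatments. Since BAP can change the fraction, never borrow it from another treatment.

The result measures infection and does not establish nitrogen fixation. Evidence for pink pseudonodules is limited and qualitative, and scoring error rates under BAP plus rhizobia are unknown. Opening your own mature negative references will show whether they turn pink under your conditions.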